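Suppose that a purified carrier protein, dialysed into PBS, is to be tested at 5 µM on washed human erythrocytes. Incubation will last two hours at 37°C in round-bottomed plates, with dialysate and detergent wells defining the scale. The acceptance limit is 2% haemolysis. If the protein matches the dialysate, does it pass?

Everything rests on one reference being harmless. A reference that moves the readout in the same direction as the sample conceals the sample's effect. In RNA splicing reporters, a supposedly neutral insert can suppress a splice site, making true suppressors look inactive.

Dialysate is the doubtful reference here. Washed red cells can lyse in protein-free buffer, and added protein can shield them, probably by coating surfaces and membranes. The carrier's own damage could thus be hidden, up to roughly the size of that background.

A match with buffer does not earn a pass. Include 5 µM bovine serum albumin (BSA) in the dialysate, adding a mass-matched control if the molecular weights differ greatly. Set BSA as 0% and detergent as 100%, report dialysate separately, and apply the 2% limit on that scale.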